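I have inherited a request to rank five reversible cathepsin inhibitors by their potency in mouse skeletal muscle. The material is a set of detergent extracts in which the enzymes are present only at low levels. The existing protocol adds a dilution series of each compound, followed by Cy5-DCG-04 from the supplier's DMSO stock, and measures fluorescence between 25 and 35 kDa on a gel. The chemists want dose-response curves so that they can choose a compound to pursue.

Each point on these curves comes from probe attaching to whatever the inhibitor has left free. That measures protease inhibition only if the fluorescence belongs to proteases. Standard Cy5-DCG-04 is an ethyl ester, and in extracts like mine most of its bands can be nonspecific. Such signal would persist at every dose, making a good compound look incomplete and burying the faint bands I need. A competitor lane would expose that background without clearing it, so I should hydrolyse the probe to its free acid before measuring anything.

1. Just before use, I will combine 2 µl of 1 mM stock, 16 µl water and 2 µl of 100 mM NaOH. This gives 100 µM probe in 10 mM NaOH and 10% DMSO. I will allow one hour at room temperature in darkness, as longer risks the epoxide and dye.
2. Meanwhile, I will buffer the extract with 50 mM sodium acetate, pH 5.5, and 2 mM DTT, and preincubate portions for 30 minutes with solvent or 10 µM E-64.
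3. Each 50 µl reaction gets 0.5 µl of probe, making 1 µM. The buffer will absorb the 0.1 mM NaOH carried over.
4. After an hour in the dark, I will heat in reducing SDS buffer, run equal loads and scan.
5. My first gel will include the untreated ester, also with and without E-64. Support for the acid is only qualitative, and muscle enzymes may have their own preferences. I am looking for competed bands that persist while the others fade. If the competed ones vanish, I will check the probe by mass spectrometry for the expected loss of 28 Da.
6. Only then will I titrate the compounds, fitting each E-64-sensitive band separately after subtracting its signal in the E-64 lane. I will keep probe concentration and timing fixed, because both affect the apparent potency of reversible inhibitors.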